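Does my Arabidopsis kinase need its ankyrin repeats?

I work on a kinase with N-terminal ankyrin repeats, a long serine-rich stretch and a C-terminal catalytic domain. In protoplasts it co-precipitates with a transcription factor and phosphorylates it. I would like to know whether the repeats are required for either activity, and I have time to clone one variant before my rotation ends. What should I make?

Best answer: Most people would substitute conserved residues in the repeats. However, damaged repeats can impair a kinase that would work perfectly well without them. Expressing only the catalytic domain can also mislead, because the serine-rich stretch might help bind the substrate.

Remove all the repeats, cutting where their predicted fold ends, and keep everything else. Compare binding and phosphorylation with wild type at similar expression. If both survive, the repeats are dispensable in your assay. If either disappears, check folding and try another boundary before calling them required.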